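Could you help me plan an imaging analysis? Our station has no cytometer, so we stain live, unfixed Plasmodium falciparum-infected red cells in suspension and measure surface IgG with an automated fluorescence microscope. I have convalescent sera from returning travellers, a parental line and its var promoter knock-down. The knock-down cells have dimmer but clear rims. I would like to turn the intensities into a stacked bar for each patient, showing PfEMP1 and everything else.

Add one treatment before drawing those bars. About half of that dim rim may still be PfEMP1, whichever instrument records it, so your "everything else" segment could come out twice too tall.

1. Borrow a matched SBP1 knockout as your baseline if possible. Otherwise, expose stage-matched trophozoites of both lines to 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, alongside mock aliquots. Stop with inhibitor and wash. Keep the dose low, because RIFINs reportedly withstand it but are lost at 1 mg/mL.
2. Stain with sera at 1:10 and image at identical, unsaturated settings.
3. Subtract uninfected-cell intensity, then each preparation's naive-serum mean.
4. For reactive sera, plot T/P as other antigens and (P − T)/P as PfEMP1. Here P is mock parental, and T is digested knock-down or untreated knockout.

This correction is only lightly tested and misses resistant variants such as some VAR2CSA types. Check that rim intensity levels off across 0, 5 and 10 µg/mL, and that RIFIN and STEVOR remain intact on a blot.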